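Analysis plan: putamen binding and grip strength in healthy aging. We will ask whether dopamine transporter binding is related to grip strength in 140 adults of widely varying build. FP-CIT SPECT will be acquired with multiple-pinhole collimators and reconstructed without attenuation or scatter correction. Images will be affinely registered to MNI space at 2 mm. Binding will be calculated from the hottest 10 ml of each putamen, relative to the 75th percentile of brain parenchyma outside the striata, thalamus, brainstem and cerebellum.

These ratios come from brains stretched to one template, and averaging a fixed volume of their hottest voxels gives higher values in smaller heads. Since grip strength also varies with build, this could distort the association.

We will therefore average round(1,250 × DET^0.6) voxels per putamen, where DET is the absolute determinant of the native-to-template affine in millimeters and is larger for smaller heads. Binding will be (mean / reference) − 1. Scaling removes about half the trend, so the grip strength model will include DET alongside age and sex.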